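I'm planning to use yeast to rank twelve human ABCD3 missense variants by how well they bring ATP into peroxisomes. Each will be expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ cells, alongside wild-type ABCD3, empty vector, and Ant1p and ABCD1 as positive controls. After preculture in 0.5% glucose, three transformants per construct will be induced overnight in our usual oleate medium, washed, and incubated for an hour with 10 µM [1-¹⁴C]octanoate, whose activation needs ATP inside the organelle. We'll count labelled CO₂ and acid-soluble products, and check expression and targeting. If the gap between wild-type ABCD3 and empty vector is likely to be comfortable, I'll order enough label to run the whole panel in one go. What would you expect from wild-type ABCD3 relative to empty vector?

Octanoate enters peroxisomes without Pxa1p and Pxa2p and is activated inside by Faa2p, so any ATP that ABCD3 supplies should raise your counts. Direct transport of the label is a lesser worry for the same reason. Removing Ant1p and the Pxa proteins should lower the background, though any remaining ATP route will keep it above zero.

The harder problem arises the night before the assay. ABCD3 also transports long-chain acyl-CoAs, so it may let cells feed on oleate during induction, while the empty-vector cells sit in a fatty acid they can barely use. By morning, the ABCD3 cells could have better viability, more energy and more β-oxidation capacity, all of which would raise octanoate oxidation. The effect could also run the other way, because imported oleate and its intermediates can tie up peroxisomal CoA, and reactivating any hydrolysed oleoyl-CoA consumes the very ATP you want to detect. Washing removes external oleate but would not promptly undo either state.

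Your shared low-glucose preculture makes unequal repression unlikely, and the expression and targeting checks should catch unstable or misplaced proteins. Neither tells you what oleate has done to the cells. ABCD1 shares the complication, while rescue by Ant1p shows that the assay responds to ATP without predicting how much ABCD3 will supply. A variant that changes only fatty acid transport could therefore move up or down your ranking.

My best guess is that wild-type ABCD3 will come out modestly above empty vector and well below Ant1p, but no gap, or even a reversed one, is plausible. I am not confident of enough room to rank twelve variants.

I would buy label for a pilot with just the four controls, three transformants each, splitting each preculture between your usual medium and an oleate-free glycerol medium. Glycerol feeds all the strains independently of ABCD3 and derepresses CTA1, although expression and peroxisome numbers will probably be lower, so keep your expression check in both arms. Order for the full panel once ABCD3 clears empty vector by several times the scatter between transformants without oleate, and rank the variants under that condition.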